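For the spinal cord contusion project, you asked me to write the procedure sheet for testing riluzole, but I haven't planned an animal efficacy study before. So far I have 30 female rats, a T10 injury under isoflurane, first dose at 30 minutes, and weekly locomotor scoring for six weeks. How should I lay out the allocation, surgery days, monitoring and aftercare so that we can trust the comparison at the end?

I'd run 15 riluzole and 15 vehicle rats, randomized and blinded, with day 42 BBB locomotor score as the primary outcome. That detects about two points if the SD is two.

1. Operate on six rats a day for five days, three per group in random order, with one surgeon. Have a colleague code the syringes and assign them after impact.
2. Fix the injury setting, commonly 150 to 200 kdyn on an Infinite Horizon impactor. Record force and displacement, and define exclusions beforehand.
3. Specify dosing. One common regimen is 8 mg/kg intraperitoneally, then 6 mg/kg twice daily for a week. Confirm it with your vet.
4. Hold core temperature at 37°C during surgery and recover at 30 to 32°C, since even vehicle rats can cool for hours after isoflurane. Plan on about six hours of warmth, watching for overheating because paralyzed rats can't easily move away. Log temperature every 15 minutes for two hours, then hourly until stable without heat, and after early doses. Riluzole can sedate and cool rats further, and cooling could mimic drug protection, so confirm that both groups stay near 37°C.
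5. Give both groups identical analgesia for three days, warm saline and floor-level food. Express bladders two or three times daily until voiding returns, including weekends.
6. Check weight, urine, wounds and skin daily, with written humane endpoints for weight loss, infection and self-injury.
7. Have two blinded observers score at baseline, day 1 and weekly, before dosing and after bladder emptying. Use a mixed model including surgery day, and report every loss by group.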